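An enzymologist would expect matched solvent controls to take care of DMSO. They don't when the assay detects product by its displacement of a dye from the ring-shaped molecule cucurbit[6]uril. DMSO binds the ring poorly, but wins by numbers and expels the dye, so every reaction begins with most of its signal gone.

A microscopist might equally expect high salt just to reduce unwanted sticking when anchoring biotin-labelled actin to avidin. Instead, few filaments attach, probably because the ions weaken the pull between negative actin and positive avidin.

The mechanisms differ, but in each a bulk ingredient obstructs what it was meant to assist. Apply this to the following problem.

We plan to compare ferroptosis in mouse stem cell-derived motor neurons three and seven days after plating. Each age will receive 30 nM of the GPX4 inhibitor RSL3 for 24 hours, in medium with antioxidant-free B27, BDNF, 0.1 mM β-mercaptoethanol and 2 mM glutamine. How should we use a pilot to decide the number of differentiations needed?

Match the parts first.

| Bulk ingredient | Intended job | What may be lost |
|---|---|---|
| DMSO | Dissolving compounds | Fluorescence change |
| Salt | Limiting sticking | Filament attachment |
| β-Mercaptoethanol (BME) | Supporting cells | Killing by RSL3 |

The last row takes specific knowledge. BME can protect against RSL3, probably through radical scavenging, even though the B27 lacks antioxidants and the drug acts after cysteine uptake. A pilot in which neither age dies would suggest a negligible difference, and no number of replicates would repair it.

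Because laboratories report inconsistent results, have the pilot test for protection. At each age, run arms with and without BME, changing the medium fully and preparing drug in the matching recipe. Give each arm vehicle wells and blanks, and check that withdrawal is tolerated. Titrate RSL3 twofold from 2 µM to below 1 nM, and confirm rescue by 1 µM ferrostatin-1. Then choose a partly lethal dose from the BME-free curves, and base the sample size on variation between independent differentiations treated without BME.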